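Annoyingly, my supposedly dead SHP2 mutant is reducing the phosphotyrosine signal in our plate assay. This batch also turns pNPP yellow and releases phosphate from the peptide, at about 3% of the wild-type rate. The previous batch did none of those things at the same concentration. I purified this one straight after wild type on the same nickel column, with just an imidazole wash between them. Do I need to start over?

You'll need a new prep, but probably not a new construct. The likeliest cause is wild-type SHP2 carried over on the column. An imidazole wash doesn't reliably remove it, and about 3% contamination would explain your results. Phosphate release and pNPP turnover show real catalysis, and repurifying this batch won't separate two nearly identical proteins.

Here's what I'd do:

1. Sequence the plasmid from the culture you used, if available, and start from a fresh single colony of verified mutant. This covers the next likeliest cause, a mixed stock or culture.
2. While that grows, compare both mutant batches and wild type on pNPP, with and without 1 mM activated orthovanadate, and separately after iodoacetamide treatment without DTT. Vanadate inhibits many phosphatases, but activity that survives iodoacetamide while wild type dies points to a host contaminant. For full-length SHP2, inhibition by SHP099 is more specific evidence that the activity comes from SHP2 itself.
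3. Purify on new nickel resin in a disposable gravity column, with fresh concentrators and desalting columns. Shared FPLC loops, tubing and size exclusion columns can also carry enzyme, so bypass them or clean with 0.5 M NaOH where compatible. If you must reuse the nickel column, strip with EDTA, clean with NaOH and recharge it.
4. Test the new batch at your highest assay concentration and longest incubation, alongside the old good batch. Spiking the good batch with 0.1%, 1% and 3% wild type shows how much contamination you can detect.

If activity persists, run an empty-vector mock purification and add ion exchange or size exclusion to remove host enzymes. Some substitutions, such as D425A, can retain slight activity, whereas C459S should be essentially dead, though your clean earlier batch argues against that explanation.

Repeat any experiments that relied on this batch as the inactive control, and from now on give the mutant its own labeled resin and purify it first.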